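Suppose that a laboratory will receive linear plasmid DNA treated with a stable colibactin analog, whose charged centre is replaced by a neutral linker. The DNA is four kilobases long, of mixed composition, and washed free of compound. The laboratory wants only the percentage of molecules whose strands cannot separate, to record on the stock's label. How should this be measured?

The reagent lacks a recognition group. Where such a group both favours one site and excludes others, its loss can reverse the preference. This is probably why the analog crosslinks GC-centred sites well and colibactin's AT-rich site poorly, and the links in this plasmid may well be placed accordingly.

That would matter if the answer depended on their location. However, an interstrand link anywhere holds the strands together, and no claim about colibactin is intended. The ordinary method therefore serves. Run the stock on a denaturing agarose gel beside untreated DNA, and divide the crosslinked band's intensity by the sum of crosslinked and uncrosslinked intensities.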